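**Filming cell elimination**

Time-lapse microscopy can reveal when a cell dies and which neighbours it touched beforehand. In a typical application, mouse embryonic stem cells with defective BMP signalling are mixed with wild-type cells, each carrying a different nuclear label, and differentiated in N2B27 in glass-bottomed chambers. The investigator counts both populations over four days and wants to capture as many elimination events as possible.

Although a packed field shows more cells, sparse cultures can eliminate a greater share of mutants. Extracellular proline permits killing by repressing ATF4, the stress effector on which mutants depend. Crowding probably drains this supply.

Seed around 20,000 cells/cm² in total, and exchange a set volume of medium containing approximately 0.2 mM proline every day, even during filming. Because the density effect is not consistent across laboratories, first compare half and twice that density. Select the condition with the lowest ratio of mutant expansion in coculture to expansion in equally dense, healthy monoculture.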